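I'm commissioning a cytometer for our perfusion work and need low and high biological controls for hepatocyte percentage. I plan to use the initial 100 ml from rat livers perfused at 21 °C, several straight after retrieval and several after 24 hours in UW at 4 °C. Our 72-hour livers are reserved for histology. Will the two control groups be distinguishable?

Yes, initial effluent clearly distinguishes fresh livers from those stored for 24 hours. It misleads when severely injured organs join the ranking, since 72-hour livers read below 24-hour ones. Yours are going to histology and never enter this comparison, so you have no need for a recirculation step.

Collect equal volumes, gate intact nucleated ASGR1-positive cells lacking leukocyte and endothelial markers, and record their number and percentage. Proceed with the fresh group as your low control and the 24-hour group as your high one.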